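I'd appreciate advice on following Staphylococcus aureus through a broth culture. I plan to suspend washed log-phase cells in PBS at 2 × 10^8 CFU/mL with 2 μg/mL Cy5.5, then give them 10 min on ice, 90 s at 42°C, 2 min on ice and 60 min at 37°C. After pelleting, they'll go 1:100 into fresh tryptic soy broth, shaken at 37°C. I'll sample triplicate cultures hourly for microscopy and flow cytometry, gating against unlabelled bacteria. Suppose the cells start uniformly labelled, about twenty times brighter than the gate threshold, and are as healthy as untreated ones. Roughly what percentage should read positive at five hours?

Let's start with how much signal we can afford to lose. Each cell begins at twenty times the threshold and cannot make more Cy5.5. If division shares the dye between daughters, we have 1.25 times the threshold after four divisions and about 0.6 after five. Our margin is about 4.3 doublings.

Now we ask how much growth to expect. The 1:100 dilution gives us about 2 × 10^6 CFU/mL, and healthy S. aureus in shaken tryptic soy broth doubles roughly every 25 to 35 minutes. Allowing for a short lag, we get roughly seven to ten doublings in five hours, which the broth can support. The average cell then carries only about 2 to 16% of the threshold signal. To stay positive, cells would need to average about 70 minutes or more per doubling, which is implausibly slow here.

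Does gating against unlabelled bacteria compensate? It accounts for autofluorescence, provided we match growth phase, but the dye loss doesn't cancel. Every new cell makes its own background fluorescence while inheriting only a share of the label, so our two populations converge.

Could uneven inheritance or clumping preserve some positives? Dye retained in old wall, or several cells counted as one event, could leave a small bright tail. However, a cluster would need roughly six to fifty average cells just to reach the threshold, and any cells that never divided would be outnumbered by more than a hundred to one.

We should expect close to 0% positive at five hours, perhaps a few percent with clumps, even though the culture is thriving. Most of the fall should come at around two to three hours. To follow the whole population for five hours, we need a constitutively expressed fluorescent protein or fresh staining of each sample. With the present label, half-hourly early samples alongside CFU counts would let us track its dilution.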